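Why might two very different cell populations look alike? In mouse hearts shortly after infarction, a fluorescent reporter misses most activated fibroblasts, probably because it trails the protein it represents. Sorting on fluorescence leaves activated cells on both sides of the comparison. Incomplete marking can shrink a real difference in any such assay.

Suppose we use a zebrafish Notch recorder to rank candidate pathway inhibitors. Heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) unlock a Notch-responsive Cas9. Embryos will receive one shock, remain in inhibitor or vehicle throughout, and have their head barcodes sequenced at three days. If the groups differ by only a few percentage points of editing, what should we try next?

The assay can register an effect only in cells where its own machinery is working. All the others look identical across treatments. Here, locked cells correspond to the dark fibroblasts: they stay unedited with or without inhibitor, compressing the absolute difference, so a useful compound might be dropped. Waiting helps the heart reporter, but these cells need further recombination.

A single shock edits only about a fifth of brain barcodes. Three spaced shocks seem scarcely better, probably because each provides CreERT2 fleetingly. Therefore give 35 minutes at 37°C at 8 hours post-fertilization, followed by 10 µM 4-OHT overnight. At 24 hours, transfer embryos individually to PCR tubes with 100 µl of that solution, and alternate 25 minutes at 37°C with 45 at 28.5°C sixteen times. Refresh after the fourth cycle, keeping inhibitor present throughout. Limited evidence puts uninhibited editing near 80% in brain (expect less in whole heads), with larger deletions and no detectable added mortality. Confirm that baseline in vehicle controls, then rank the compounds again.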